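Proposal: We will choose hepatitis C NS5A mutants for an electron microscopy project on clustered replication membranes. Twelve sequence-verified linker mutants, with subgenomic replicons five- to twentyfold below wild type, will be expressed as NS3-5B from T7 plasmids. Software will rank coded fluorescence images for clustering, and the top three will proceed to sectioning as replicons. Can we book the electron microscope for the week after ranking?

Review: Subjective scoring would be the customary objection, but automated ranking of coded images answers it.

The schedule, however, assumes that candidates chosen with a process switched off will behave alike with it on. Selection in a substitute setting can favor traits peculiar to that setting. Here the substitute lacks replication, and some NS5A mutants that cluster under T7 expression look normal in replicons. You might section three unremarkable samples. Nor are low-ranked mutants safely excluded, since reports differ on whether plasmids reproduce the clustering of replicating S225A.

This may not affect every panel, as other laboratories' experience is uneven, so allow time to check yours. Image the candidates as replicons at 72 to 96 hours, with wild-type and polymerase-dead controls. Because weak replication could itself alter the picture, give each level of impairment preferably two equally weak domain II mutants. Verify the match by viral protein and by luciferase relative to its four-hour value. Keep the plasmid ranking as supporting evidence, and book the microscope once you have candidates that repeatedly cluster while their matched controls do not.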